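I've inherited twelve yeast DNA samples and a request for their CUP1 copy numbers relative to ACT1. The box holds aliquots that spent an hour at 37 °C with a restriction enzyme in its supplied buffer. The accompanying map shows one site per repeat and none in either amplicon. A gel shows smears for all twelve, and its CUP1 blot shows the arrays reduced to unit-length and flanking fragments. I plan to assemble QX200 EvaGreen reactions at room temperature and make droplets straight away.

Droplet counts reflect separate DNA molecules, so repeats that remain physically joined are counted together. That becomes a concern when an enzyme dropped into the PCR mix is expected to separate them during setup. HindIII-HF and BamHI-HF, for example, may do very little in EvaGreen supermix at room temperature. If I were relying on that step, I would check it on a gel and expect to need 37 °C.

These aliquots, however, were cut beforehand in the proper buffer, and the blot shows that the arrays themselves came apart. No cutting remains to be done in the supermix. Extra enzyme, a warm hold or a temperature comparison would add nothing, so I'll proceed as planned.

I'll dilute the digests to limit buffer carryover and keep plenty of negative droplets in the CUP1 wells. Then I'll set up both assays with no-template controls, generate droplets and cycle. For each strain, I'll correct the two concentrations for their dilutions and divide CUP1 by ACT1. That ratio is the number of copies per haploid genome, which I'll report with its confidence interval.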